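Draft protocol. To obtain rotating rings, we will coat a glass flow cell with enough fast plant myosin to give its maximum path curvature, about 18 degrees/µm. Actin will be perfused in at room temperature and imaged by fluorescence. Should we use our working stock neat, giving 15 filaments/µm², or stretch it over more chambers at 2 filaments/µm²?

Comments. Choosing the strongest option can overshoot, since many processes work best at intermediate drive. A magnetic mill, for instance, can leave dried root coarser at top speed than at a middling one. With actin, excess filaments make rings late and sparse, apparently by stabilising streams along the perfusion direction.

However, that takes densities well beyond the onset of collective motion, such as 40 filaments/µm². Your neat stock gives the moderate density at which this kind of motor makes rings reliably. At 2, filaments would probably just circle independently. Use it neat.

1. Bind the undiluted actin without ATP.
2. Wash out unbound filaments, and then add ATP.
3. Record for 15–20 minutes under low illumination.
4. After ten minutes, score rings that stay in place and rotate the way single filaments curve.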